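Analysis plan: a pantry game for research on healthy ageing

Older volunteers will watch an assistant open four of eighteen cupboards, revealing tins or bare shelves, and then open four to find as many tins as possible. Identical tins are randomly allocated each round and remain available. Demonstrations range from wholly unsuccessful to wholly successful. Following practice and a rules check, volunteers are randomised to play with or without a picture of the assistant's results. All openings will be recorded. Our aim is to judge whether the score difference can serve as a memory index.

Individual strategies will be determined before any memory index is derived. Withholding the picture may induce a minority to imitate the assistant completely, bare cupboards included, despite passing the rules check. Pooled scores would disguise this as forgetting.

Volunteers matching all four cupboards after at least half of the imperfect demonstrations will count as habitual imitators. Existing evidence is narrow, so we will estimate their prevalence in each arm and vary the cutoff. The score difference will be presented for everyone and, descriptively, without imitators. If it largely disappears, we will not adopt it as a memory index.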